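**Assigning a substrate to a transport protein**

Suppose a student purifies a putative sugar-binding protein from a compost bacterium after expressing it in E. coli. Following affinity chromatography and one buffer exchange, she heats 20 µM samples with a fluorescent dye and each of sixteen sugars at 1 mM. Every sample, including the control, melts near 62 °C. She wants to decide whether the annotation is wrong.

First dialyse the protein against about four changes of vigorously stirred buffer, then test the same sixteen sugars again. Binding proteins can retain host metabolites, which rebind too readily for one exchange to remove them. A true ligand may give no shift before this treatment and roughly 10 °C afterwards, even though theory predicts that excess ligand should stabilise occupied protein. How often this happens is unknown, so run untreated protein alongside as a check. Until that retest, the flat screen says little about the annotation.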